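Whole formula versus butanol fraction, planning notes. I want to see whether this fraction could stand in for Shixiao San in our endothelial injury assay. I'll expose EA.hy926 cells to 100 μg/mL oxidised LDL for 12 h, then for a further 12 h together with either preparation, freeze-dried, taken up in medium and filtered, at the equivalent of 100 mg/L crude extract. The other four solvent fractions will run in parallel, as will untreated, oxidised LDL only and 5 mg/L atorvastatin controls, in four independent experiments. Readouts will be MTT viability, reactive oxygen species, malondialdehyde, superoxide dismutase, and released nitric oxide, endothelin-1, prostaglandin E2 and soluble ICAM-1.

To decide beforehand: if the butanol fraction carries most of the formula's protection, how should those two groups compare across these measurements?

Dosing by crude-extract equivalent means that the butanol wells receive roughly the amount of butanol-extractable material present in the whole-formula wells. A fraction carrying most of the activity should therefore reproduce most of the effect, with no gain expected from enrichment. The question is whether anything besides protection could make the groups agree or differ.

Toxicity would not necessarily cancel, since the whole formula contains constituents that the fraction lacks, and fewer living cells could release less endothelin-1 or soluble ICAM-1. However, explaining a substantial fall in those markers would require substantial cell loss, which should also lower MTT signal and probably nitric oxide output. Protection predicts that both rise. At a modest 100 mg/L equivalent for 12 h, serious toxicity is unlikely, and this panel would reveal it.

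Direct reduction of MTT by Typha pollen flavonoids could flatter both groups, particularly if extract remains during the assay. With the medium replaced before MTT is added, that contribution should be small, and it could not explain concurrent recovery of endothelin-1 and soluble ICAM-1. Filtration losses might also differ between preparations, but the fairly polar glycosides that partition into butanol should largely stay dissolved at this dilution.

If the butanol fraction carries most of the protection, the two groups should be similar across the panel, with the fraction equal or slightly weaker. Relative to oxidised LDL alone, both should show higher viability, superoxide dismutase and nitric oxide, and lower reactive oxygen species, malondialdehyde, endothelin-1 and soluble ICAM-1. Prostaglandin E2 should move towards the untreated value in both. The other four fractions should do clearly less. That pattern, with the fraction recovering most of the formula's effect, would support using it as a stand-in for this assay.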